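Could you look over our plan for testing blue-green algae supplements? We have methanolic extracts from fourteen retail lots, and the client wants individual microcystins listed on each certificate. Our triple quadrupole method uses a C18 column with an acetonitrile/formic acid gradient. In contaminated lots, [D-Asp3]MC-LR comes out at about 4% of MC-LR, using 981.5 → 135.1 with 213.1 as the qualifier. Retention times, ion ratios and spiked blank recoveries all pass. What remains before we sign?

Remeasure that congener on more selective fragments first. MC-LR can come with dmAdda variants, which are isomers of your analyte lacking a methyl on the Adda backbone. They can coelute with it and produce both of your ions, so an inflated result can pass all your checks. At equal response, the fractional overestimate is the interferent amount divided by the analyte amount. If they amounted to 1% of MC-LR, a true 3% would read as 4%, about a third too high.

1. Keep precursor 981.5, but quantify on 539.3 and qualify on 375.2. Among the demethylated isomers in question, only [D-Asp3]MC-LR yields both. Add 599.4 for further confirmation.
2. Acquire the counterparts shifted by 14 Da, which are 553.3, 361.2 and 585.3. If all three peak beneath your analyte, that indicates dmAdda variants. The O-demethylated isomer also gives 553.3 and 585.3, but it elutes much earlier.
3. Verify separation from [Dha7]MC-LR, which shares the new quantifier. If you have no standard for it, MC-LR marks its approximate position, and your analyte should come slightly earlier.
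4. Establish quantitation limits on the new transitions. They are weaker, so you may need longer dwell times or more concentrated extracts.
5. Calibrate 539.3, 375.2 and 135.1 separately with authentic [D-Asp3]MC-LR, and calculate three concentrations for each contaminated lot. Expect the first two to agree. A higher value from 135.1 points to hidden isomers. Use the actual supplement extracts, because spiked blanks lack the interferents.
6. Put the confirmed 539.3 result on the certificate. Label any value that rests on 135.1 alone as summed isomers.

Little is known about how abundant these variants usually are, and their assignments rest on fragmentation without authentic standards. Validate the transitions and elution order on your own system. If the client later wants only total microcystins, the distinction will matter little.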